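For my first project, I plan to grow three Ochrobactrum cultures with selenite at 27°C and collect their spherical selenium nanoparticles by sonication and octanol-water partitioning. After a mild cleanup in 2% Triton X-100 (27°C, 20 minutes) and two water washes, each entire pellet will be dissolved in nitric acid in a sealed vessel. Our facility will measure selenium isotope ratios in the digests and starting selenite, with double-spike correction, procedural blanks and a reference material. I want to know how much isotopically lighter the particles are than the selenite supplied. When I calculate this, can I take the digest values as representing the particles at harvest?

The digest will represent the harvested particles unless preparation adds selenium of a different composition or removes a substantial, isotopically distinct fraction. The signal for comparison is microbial selenite reduction, which typically shifts the 82/76 ratio by several per mil.

Consider loss first. Triton can strip proteins and lipids from the particle coating, which may change aggregation (though reports on this are mixed), but elemental selenium is essentially insoluble, and twenty minutes in a nonionic detergent at 27°C should oxidize very little. Even if 1% dissolved with a generous offset of five per mil, the remainder would shift by only 0.05 per mil, within ordinary analytical uncertainty. Partitioning and washing may lose many more whole particles, but they do not sort by isotope. If size differences happened to make a lost tenth differ by one per mil, the shift would still be only about 0.1 per mil. Isotope exchange between the solid and dissolved selenite is negligible on this timescale.

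Next comes carryover. Residual selenite will be heavy, but if each liquid change leaves 5% behind, the detergent step and two washes reduce it about eight-thousandfold, on top of the partitioning. Adsorbed selenite and organic selenium in the remaining coating should be minor beside cores of solid selenium, and the cleanup reduces them further.

Digestion could matter if volatile selenium escaped, but oxidizing nitric acid in a sealed vessel retains it, and dissolving the whole pellet avoids subsampling. The double spike corrects instrumental fractionation and losses after equilibration, while the blanks and reference material cover contamination and accuracy.

Finally, the particles approach the starting composition as selenite is used up. That is a real property of the harvest, so it would complicate deriving an intrinsic fractionation factor but does not bias the difference sought here.

The risk of a meaningful preparation artifact is therefore small. The digest values can be taken as the particles at harvest and compared with the supplied selenite as planned.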